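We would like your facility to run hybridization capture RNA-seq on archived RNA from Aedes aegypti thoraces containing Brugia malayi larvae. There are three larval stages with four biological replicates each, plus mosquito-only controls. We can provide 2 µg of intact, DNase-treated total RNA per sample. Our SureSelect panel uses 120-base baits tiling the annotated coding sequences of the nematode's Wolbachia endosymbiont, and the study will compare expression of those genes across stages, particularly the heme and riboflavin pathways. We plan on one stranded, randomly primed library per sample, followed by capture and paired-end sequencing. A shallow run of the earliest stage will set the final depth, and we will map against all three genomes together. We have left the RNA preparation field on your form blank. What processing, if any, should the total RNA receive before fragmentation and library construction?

The transcripts you want are bacterial, and they will be a tiny share of a sample dominated by mosquito RNA, with nematode RNA next. Many stranded library workflows begin with oligo(dT) selection to get rid of ribosomal RNA. Here that would also discard most Wolbachia messages, which lack long, stable poly(A) tails. Since bacterial polyadenylation tends to mark RNA for decay, the little that survived could be biased too. Capture could not recover what had been lost, so I would rule that out.

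Ribosomal depletion is more tempting, because random priming will copy rRNA and it will dominate the initial library. But your baits cover coding sequences, so the capture itself should leave most ribosomal fragments behind. Depletion would need probes suited to an insect, a nematode and a bacterium, and those probes can also remove messages with partial matches. The extra incubation and cleanup would cost molecules as well. I expect that to matter most in the earliest larvae, where Wolbachia RNA is probably scarcest, and dropout there could look like a stage difference in the heme or riboflavin genes.

Some rRNA will still come through capture nonspecifically. That mainly costs reads, which your shallow run will let us budget for, whereas deeper sequencing cannot replace lost transcripts.

I also considered what else the baits could pull down. They would capture library fragments made from genomic DNA as readily as those from cDNA, but your samples are already DNase-treated, and I see no reason to repeat that. Related mosquito or nematode sequences could hybridize, including the Wolbachia fragments inserted in the Brugia genome. Your mosquito-only controls and joint mapping address that as far as sequence differences allow, and neither enrichment step would reliably resolve it.

I am fairly confident that the RNA is best left without further processing. Please enter “total RNA, no poly(A) selection, no rRNA depletion” on the form. We will take it directly into fragmentation and randomly primed library construction, using as much of the 2 µg as the protocol accepts to preserve the rare transcripts.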